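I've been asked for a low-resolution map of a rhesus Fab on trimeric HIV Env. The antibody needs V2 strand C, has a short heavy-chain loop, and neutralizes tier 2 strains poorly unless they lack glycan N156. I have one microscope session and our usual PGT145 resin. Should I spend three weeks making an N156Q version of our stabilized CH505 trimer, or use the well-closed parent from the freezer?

The freezer is tempting, but I'd be relying on one surface being accessible in the most tightly shut form of the protein. Probes miss sites that are covered, however good the sample. I'm reminded of Basigin in fly larval skin, which an antibody misses after fixation but finds in live tissue, possibly because fixing masks it.

In the parent, adjoining protomers probably cover my epitope. I could spend the session collecting unliganded trimers and Fab-bound single protomers, then wrongly infer that binding tears Env apart.

I'll make the mutant. Neutralization that improves without N156 suggests a Fab that needs the occluded-open trimer, in which the protomers turn outward without separating. Removing this apex-stabilizing glycan can bring intact complexes into view, although the evidence is sparse and strain may matter too.

I'll keep N160 and the existing stabilization. PGT145 purification works for one stabilized CH505 N156Q design, but some N156 mutants bind it badly and yield more non-native particles, so I'll test binding first and inspect the Fab-free trimers by EM. If they're intact, I'll mix 10 µg with 36 µg of Fab in 100 µL overnight at 22°C, and treat the parent identically as a control.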